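Yeast can manage on a fraction of its Pex7, the carrier that ferries certain proteins into peroxisomes. With so much in hand, a transport mutant can look normal until the carrier is depleted. I mention it because any process with capacity to spare can absorb serious damage and show you nothing.

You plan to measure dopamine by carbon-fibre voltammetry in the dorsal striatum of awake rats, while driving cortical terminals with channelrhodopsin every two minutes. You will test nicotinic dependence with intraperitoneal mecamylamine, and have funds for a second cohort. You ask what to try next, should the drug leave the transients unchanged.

Before abandoning the hypothesis, consider that you will be driving a pathway very hard while perhaps disabling only some of it. The remainder may be all it needs. Your injection is like the yeast mutation, unblocked receptors like the surplus carrier, and dopamine like the cargo that arrives regardless. You could discard a correct idea.

The comparison suggests shrinking the reserve, but here it is an uncertain guide. Nobody has established that strong drive is responsible, weaker light may not help, and peripheral effects restrict the dose. We do know that in mouse dorsomedial striatum even 10 mg/kg systemically can spare optogenetic dopamine while strongly reducing sensory responses, whereas local infusion removes about 60% of the optogenetic signal.

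I can only suspect this in your rats, so use the second cohort to check. Fit optofluid cannulas that deliver light and drug beside the electrode. Begin with the mouse settings, 2 µg/µL at 0.06 µL/min for ten minutes, recording before and after. Run matching saline sessions in each rat. If the injection was concealing nicotinic dependence, the drug infusion should lower the transients more than saline does.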